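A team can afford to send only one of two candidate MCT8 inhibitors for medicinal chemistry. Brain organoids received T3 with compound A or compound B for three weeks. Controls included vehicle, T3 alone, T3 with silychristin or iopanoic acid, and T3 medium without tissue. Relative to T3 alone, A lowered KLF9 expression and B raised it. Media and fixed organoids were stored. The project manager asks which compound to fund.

**1. Does lower KLF9 justify funding A?**

It does not. With prolonged T3 exposure, the MCT8 inhibitor silychristin can itself increase T3-responsive transcripts, as can deiodinase inhibition. Selecting for suppression could therefore discard the real blocker, although B's increase proves nothing either.

**2. What should determine the ranking?**

Assay T3 in media collected at the same interval, 48–72 hours after a complete change. Compute depletion as 1 − (T3 with organoids / T3 without organoids). First confirm that silychristin clearly reduces it, expecting roughly a halving. A candidate qualifies if it also lowers depletion, using a cutoff piloted in that line, without shrinking the organoids or increasing apoptosis.

**3. What else is needed before committing the money?**

The team must check the mechanism. Quantify 3,3′-T2 and 3′-T1, then calculate T2 / (T2 + T1). Favour a qualifying compound that leaves this near the T3-only value, since a share approaching one suggests deiodinase inhibition. Neither may pass. The distinction rests on one compound per mechanism, so verify that the two references separate in these samples.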